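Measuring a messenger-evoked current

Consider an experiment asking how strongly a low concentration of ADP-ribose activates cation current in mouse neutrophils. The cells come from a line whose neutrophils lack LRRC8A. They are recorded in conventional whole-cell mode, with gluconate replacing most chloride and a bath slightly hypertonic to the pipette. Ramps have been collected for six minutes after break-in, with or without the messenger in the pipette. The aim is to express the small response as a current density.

Compare messenger-filled and control cells at the same time after break-in. This separates the response to ADP-ribose from background conductance and from changes caused by washing out the cytoplasm.

In most neutrophil preparations, a small outward signal would need a further precaution. Dialysis evokes an anion current without any swelling, and gluconate carries enough of it to call for a blocker such as NPPB, or for perforated-patch recording. That current depends on LRRC8A, however, and these cells lack the protein. The standard solutions are therefore adequate. A blocker would only risk side effects on cation channels, and a perforated patch would keep ADP-ribose out of the cell.

Analyze the existing records in the ordinary way. Exclude cells with unstable seals or access, and correct voltages for the junction potential. Read the current at preselected potentials, such as −80 and +80 mV, and divide by cell capacitance. Report the difference between messenger and control groups in pA/pF, with a confidence interval that accounts for cells coming from the same mouse.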